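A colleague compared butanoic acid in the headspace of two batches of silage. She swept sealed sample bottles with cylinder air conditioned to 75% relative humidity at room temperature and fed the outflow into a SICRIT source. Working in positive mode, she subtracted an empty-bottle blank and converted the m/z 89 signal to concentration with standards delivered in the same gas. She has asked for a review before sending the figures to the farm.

Her approach is sound. Cylinder gas becomes a concern when it reaches the discharge with only a few ppm of water. Protonation by m/z 29, probably N₂H⁺, can then shatter small ketones and partly fragment short-chain acids, draining the MH⁺ signal. Her carrier was at 75% relative humidity, so H₃O⁺ and its hydrates were the donors and the acid should have stayed largely intact. The ion at 89 is the right one to use, and her standards shared those conditions. She can send the figures, noting that isomers would also contribute.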